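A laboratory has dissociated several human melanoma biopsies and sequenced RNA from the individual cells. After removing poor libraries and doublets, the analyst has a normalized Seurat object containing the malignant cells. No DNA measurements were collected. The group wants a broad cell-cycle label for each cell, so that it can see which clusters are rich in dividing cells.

Seurat's standard scoring suits this job. Run CellCycleScoring on the normalized data, supplying cc.genes$s.genes and cc.genes$g2m.genes, and tabulate the Phase column by cluster. A cell is called G1 when both scores are negative. Otherwise, it takes the phase with the higher score.

Because G1 requires no positive evidence, it is worth asking first whether the markers fit the material. In distant systems, such as mouse embryonic stem cells, most true S-phase cells can be labeled G1, probably because of species or cell-type mismatch. Staging those cells calls for markers checked against DNA replication. These cells, however, come from human tumors, the kind of material from which the default lists were derived. That mismatch is absent, and there is no reason to build a new panel for a broad survey.

Make the usual check that clusters rich in S and G2/M calls also express proliferation genes such as MKI67. Remember that the G1 class includes resting cells and that late-S cells may be called G2/M. Then report the combined S and G2/M fraction for each cluster.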